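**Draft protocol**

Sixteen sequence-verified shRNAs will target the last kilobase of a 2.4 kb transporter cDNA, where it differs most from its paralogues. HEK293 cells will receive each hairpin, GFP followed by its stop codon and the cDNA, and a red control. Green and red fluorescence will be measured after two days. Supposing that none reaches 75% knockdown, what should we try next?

**Comments**

Cloning errors would be most people's first guess, but these hairpins are sequence-verified. Consider instead that all the candidates share a circumstance that may affect their score. A whole group can then look poor without being poor. In super-resolution microscopy, a scarce protein can seem unrelated to a membrane marker, probably because its sparse, noisy signal drags the correlation down.

Here the handicap would be location, with every site at least 1.4 kb from GFP. Long inserts can understate silencing, and distal sites tend to appear weaker, although nobody is sure why. Ordering new hairpins could mean discarding good ones and handicapping their replacements too. Change the reporter first.

1. Cover the targeted kilobase with two or three overlapping fragments of about 400–650 bp, omitting the rest.
2. Clone each separately, in the sense orientation, just after the GFP stop codon.
3. Retest each hairpin on its own fragment, with that fragment's empty-vector and non-targeting controls.
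4. Confirm those exceeding about 75% on the native transcript, and redesign only if none holds up.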